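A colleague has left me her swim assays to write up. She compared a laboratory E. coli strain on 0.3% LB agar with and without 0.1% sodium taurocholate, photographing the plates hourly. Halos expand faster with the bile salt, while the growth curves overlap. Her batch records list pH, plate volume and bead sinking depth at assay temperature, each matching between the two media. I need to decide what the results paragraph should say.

My first thought is whether the treated plates were simply softer. Some bile preparations can weaken 0.3% agar at this concentration, giving swimmers an easier passage and inflating their apparent motility. If that had happened, I would need firmness-matched gels, or pre-exposed cells on plain plates, accepting that their response might disappear after washing.

Her records settle that concern. Beads sank equally far in both media, in the batches she used and at the temperature she used. This preparation left firmness unchanged, so I have no reason to adjust the agar or repeat the experiment.

I will proceed normally, measuring two perpendicular diameters in each photograph and halving their mean to get the radius. The slope of radius against time during steady expansion gives one rate per plate. I will average plates from the same culture and compare conditions across independent cultures, with a confidence interval.

If the difference holds, my paragraph will say that taurocholate increased migration through soft agar at comparable growth and firmness. The bead readings will go in the methods.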